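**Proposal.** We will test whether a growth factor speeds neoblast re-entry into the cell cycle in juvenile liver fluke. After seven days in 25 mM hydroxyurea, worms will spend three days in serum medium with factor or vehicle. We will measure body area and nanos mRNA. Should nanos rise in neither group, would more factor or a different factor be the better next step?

**Review.** Both options assume that a harsh preparatory treatment leaves the responding cells intact. When it doesn't, consequences of injury get credited to the biology being tested. In nerve pathways, a vector-encoded toxic protein can seem to spread between cells, when dying terminals are possibly just releasing vector.

Here the pretreatment may kill or disable the neoblasts. Flat nanos would then be blamed on an inactive factor that had few cells to stimulate.

I would try neither option yet. A week at 25 mM cannot be regarded as a reversible block. Body growth resumes within three days of washout, but EdU-positive nuclei stay scarce, so low nanos is the expected baseline. Pilot reduced doses, briefer exposures and longer washouts, comparing 24-hour EdU pulses with those in untreated worms of the same age. Select the gentlest regimen that suppresses labelling and lets it return in vehicle alone. Only then should you expect nanos to rebound, and ask whether the factor hastens it.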